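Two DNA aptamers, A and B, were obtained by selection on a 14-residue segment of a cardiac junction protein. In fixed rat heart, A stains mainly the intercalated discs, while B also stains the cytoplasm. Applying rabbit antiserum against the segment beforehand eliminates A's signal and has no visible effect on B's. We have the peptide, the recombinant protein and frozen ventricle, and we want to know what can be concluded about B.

Start by writing the staining as S = T + O, where T comes from the target and O from other molecules. If antibodies obstruct a fraction f of the aptamer's sites on the target, staining after blocking is (1 − f)T + O.

Unchanged staining means that fT is near zero. Concluding that T is zero requires assuming that f is substantial. However, a linear epitope may occupy only seven or eight residues, so this segment can hold two. The immune response may favour one, while aptamer selection, which does not depend on immunogenicity, finds the other. Then f stays near zero at any antiserum dose. We must examine f and T separately.

If f is near zero, B should bind peptide that the antibodies already hold.

1. Bind the antiserum's antibodies to protein A beads, wash and divide them.
2. Incubate one portion with 3 µM peptide for an hour and the other without. Wash three times to remove free peptide.
3. Add A or B separately at 1 µM to both preparations for an hour.
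4. Wash three times, elute with 0.15 M NaOH and neutralise with equimolar HCl.
5. Measure replicates by real-time PCR against a standard curve, and calculate E = copies with peptide / copies without.

An E well above one for B, with A near background, supports separate epitopes. Pre-immune beads check for nonspecific peptide sticking.

Next, if T dominates, soluble target should divert B from the section. Pre-incubate 250 nM B with 12.5 µM recombinant protein and stain with that mixture. Its signal should drop, while an unrelated aptamer's should not. Confirm endogenous recognition by pull-down from ventricle homogenate and an antibody blot. Because epitope exposure varies with compartment and fixation, also check whether the two patterns converge after heat-induced antigen retrieval.

Keep B if the tests agree, and suspect off-target binding if they fail with working controls. Experience with this approach is limited, and it neither maps epitopes nor proves that O is zero. Knockout tissue tests O more directly.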